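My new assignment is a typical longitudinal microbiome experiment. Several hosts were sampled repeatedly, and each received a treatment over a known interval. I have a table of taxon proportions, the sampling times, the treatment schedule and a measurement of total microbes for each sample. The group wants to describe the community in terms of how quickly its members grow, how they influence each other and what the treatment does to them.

I need to settle which of those three answers proportions can support. Simply fitting a log-ratio Lotka-Volterra model and reporting everything would assume a constant total. Load multiplies only the interactions, which tempts me to worry about them alone. But under large load changes, growth rates can lose any resemblance to their absolute counterparts, while interactions remain fairly consistent and treatment effects are the most consistent.

My first and most important calculation is therefore the variance of N, where N is each total divided by the overall mean. If it is far below 1, I expect the fits to agree reasonably. If it reaches roughly 1 or more, I will draw no conclusions from relative growth rates.

Next I'll handle zeros with (p + ε)/(1 + Kε) for K taxa. I'll begin at ε = 0.001, because smaller values can unsettle forecasts. Multiplying by N supplies absolute abundances. My denominator will be whichever taxon is present throughout and has the least variable Δlog p/Δt.

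Two regressions follow. One predicts log-ratio change per unit time from the previous proportions and treatment. The other predicts log-abundance change per unit time from the previous abundances and treatment. Both get ridge penalties, as elastic net could discard different terms and muddy the comparison. Growth, interactions and treatment each get their own penalty, chosen by withholding complete hosts.

To compare like with like, I'll subtract the denominator taxon's parameters from the absolute fit, then calculate three correlations, one per class. I'll present treatment effects after subtracting that of the taxon that moved least during treatment. Finally, I'll see whether forecasts for withheld hosts beat carrying the last composition forward. They may do so even when growth agreement is poor.

My report must say that relative coefficients are differences, that weak effects have uncertain signs, and that true colonization and extinction fall outside the model. The variance guideline has little evidence behind it and none at much larger values, so my own three correlations will be the check.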